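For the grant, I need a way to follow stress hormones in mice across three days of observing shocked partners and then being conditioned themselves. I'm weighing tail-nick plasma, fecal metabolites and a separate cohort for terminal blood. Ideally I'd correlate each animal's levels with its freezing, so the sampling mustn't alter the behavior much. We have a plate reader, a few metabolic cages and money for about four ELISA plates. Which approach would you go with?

I'd use fecal corticosterone metabolites, which give you repeated measures in each mouse with little disturbance. Skip the metabolic cages, which are stressful themselves, and keep observers with their cagemates before and between sessions. At least in young C57BL/6Js, housing observers alone from even a day beforehand can reduce freezing during their own conditioning. Collect pellets during a brief (about 15 minutes), habituated stay in a clean cage at a fixed time, roughly 8 to 10 hours after light-phase sessions, and freeze at −20°C. Pilot that delay, and choose an assay validated for mouse fecal metabolites.

Four plates hold about 150 samples in duplicate, enough for 24 mice at five points (baseline, three observation days and conditioning) plus the pilot. Keep each mouse on one plate, and call the correlations exploratory.

Feces can miss brief spikes, so consider one tail nick 20 to 30 minutes after the final test. A terminal cohort is better only if peak levels matter more than individual correlations.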